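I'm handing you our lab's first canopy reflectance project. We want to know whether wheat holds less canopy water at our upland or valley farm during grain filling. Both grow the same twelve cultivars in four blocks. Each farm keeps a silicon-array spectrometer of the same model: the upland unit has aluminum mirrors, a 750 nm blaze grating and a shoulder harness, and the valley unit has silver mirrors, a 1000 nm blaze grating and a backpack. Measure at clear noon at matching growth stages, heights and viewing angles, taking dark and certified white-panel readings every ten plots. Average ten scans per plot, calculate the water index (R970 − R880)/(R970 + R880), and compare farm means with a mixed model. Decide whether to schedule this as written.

Each farm has its own spectrometer, so any instrument difference that survives calibration will appear as a farm effect, and the mixed model cannot separate them. White-panel referencing removes differences that multiply the panel and canopy signals equally. The question is whether all the listed differences behave that way.

Aluminum and silver mirrors differ in near-infrared reflectivity, but that is a throughput factor and cancels. The same holds for first-order grating efficiency. Harness and backpack should matter little with height and angle matched, and frequent dark and panel readings limit thermal drift.

Cancellation also requires that each pixel receive only its nominal wavelength. A grating sends second-order 485 nm light to the 970 nm position, and 440 nm light to the 880 nm position. Silicon responds well to blue-green light and weakly at 970 nm, so a small leak can matter. A grating blazed at 1000 nm is most efficient in second order near 500 nm, almost exactly the troublesome wavelength, whereas the 750 nm grating peaks near 375 nm. An order-sorting filter would suppress this, and many instruments have one, but none is specified.

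The panel would not correct such a leak, because it is bright in the blue while green wheat is dark there. Contamination would inflate the panel reading much more than the canopy reading, lowering calculated reflectance, probably more at 970 than at 880 nm. The index would become more negative, which reads as more water. The valley unit is the more exposed, so the artifact could produce a believable finding that the upland crop is drier, consistent across all twelve cultivars.

This is a credible risk of unknown size, and the water absorption feature is shallow enough for it to matter. Comparing the units on a white panel would not reveal it.

The project should not be scheduled as written. Carry the upland unit to both farms, with a long-pass filter cutting on near 700 nm in place for panel and canopy readings unless internal order sorting is confirmed. The remaining protocol can stand.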